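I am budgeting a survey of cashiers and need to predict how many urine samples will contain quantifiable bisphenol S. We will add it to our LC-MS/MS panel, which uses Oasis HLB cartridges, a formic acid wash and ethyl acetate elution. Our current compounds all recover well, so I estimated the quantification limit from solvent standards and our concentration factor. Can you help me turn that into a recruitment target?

Recovery belongs to each pairing of analyte and sorbent. Under your conditions, HLB can lose most of some acids and phenols, including bisphenol S, while other compounds recover fully. Extraction alone could put your limit roughly tenfold too low. Evidence is limited, so spike pooled urine before and after extraction, in triplicate, on HLB and Bond Elut Plexa, using labeled bisphenol S to avoid background. Recovery is 100 × pre-extraction area / post-extraction area. Include your whole panel, since polar neutrals can favor HLB. Then base recruitment on a limit measured in urine with the chosen sorbent.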